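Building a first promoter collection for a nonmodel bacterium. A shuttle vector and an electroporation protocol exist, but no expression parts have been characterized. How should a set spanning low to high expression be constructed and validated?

I'd build about 30 promoters into one fixed reporter cassette. Take 20 from the 200 to 300 bases upstream of native genes, chosen for high, medium and low stable expression if RNA-seq exists, or from ribosomal and other housekeeping genes if not. Add about ten synthetic ones, such as the Anderson series.

Use Golden Gate cloning, with flanking terminators, a ribozyme insulator such as RiboJ, and one ribosome binding site replacing the native ones. sfGFP is a good default, but anaerobes need something like FAST, and NanoLuc helps with high autofluorescence. Test a few likely strong promoters first to establish that the reporter works.

Measure three sequence-verified transformants each on three days, in exponential and stationary phase, against a promoterless control. Report strength relative to one midrange promoter, record growth rates, and use cytometry to spot mixed populations. Keep six to ten that cover the range evenly, then confirm their ranking with a second gene and their stability over about 50 generations.

If there are gaps, randomize the bases around the strongest promoter's −35 and −10 boxes and screen a few hundred clones. If you clone this library in E. coli, the strongest variants may never form colonies, so compare colony yield and sequences with a weak-promoter library built alongside before concluding that you've reached the maximum. If expression is noisy or burdensome, try single-copy integration.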